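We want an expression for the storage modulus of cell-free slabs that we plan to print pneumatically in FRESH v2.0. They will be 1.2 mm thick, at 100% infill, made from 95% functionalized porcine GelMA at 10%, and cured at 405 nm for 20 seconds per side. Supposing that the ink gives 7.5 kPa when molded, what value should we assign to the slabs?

A rheometer measures the network that fabrication leaves behind. Printing adds extrusion and different curing surroundings, so define R = G′(cast) / G′(print), which gives G′(print) = G′(cast) / R.

Quoting the cast value sets R to 1. For these slabs, R actually exceeds 10, and swelling roughly doubles. Pores from melted bath particles, weaker curing, dilution and poorly fused filaments are all possible causes, so R must come from measurement.

The assumed step is that your batch has a typical R of 15–20. Then 7,500 Pa / R gives about 375–500 Pa.

To remove that assumption, print and cast from the same ink, matching thickness, light exposure and rinsing. After bath removal, measure 8 mm punches between sandpaper-faced plates at 37 °C, 1% strain and 0.1 rad/s. Use about three independent batches, since prints vary more. Include longer-cured prints, and change the exposure if R falls substantially.

This yields G′(print) directly. Plan around 500 Pa for now, and assign the slabs their own measured modulus in the report.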